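Overexpression in fly clock cells is meant to reveal whether a protein governs the division of activity between day and night. However, irrelevant proteins can tip that balance too, perhaps by taxing protein upkeep. Parental flies, which make no extra protein, conceal this.

Nanodisks are meant to deliver signals to cultured blood progenitors. Yet these lipid-protein carriers can increase cell numbers with nothing aboard, and nobody knows why. Wells given only buffer therefore make the signal look more potent than it is.

Both experiments need a comparable but irrelevant treatment.

**Exercise**

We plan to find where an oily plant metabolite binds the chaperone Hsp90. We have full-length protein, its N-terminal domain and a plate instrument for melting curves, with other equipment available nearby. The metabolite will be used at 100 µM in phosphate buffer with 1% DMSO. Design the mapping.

**Solution**

Solvent alone, like parental flies or buffer wells, misses whatever any similar addition would do. The metabolite's counterpart to expression burden or carrier activity is probably weak hydrophobic adhesion, which could make a sticky domain seem to hold a site.

With Hsp70, detergent can give a 1–2°C shift that disappears upon domain removal. Results elsewhere are mixed, so for Hsp90 this is a suspicion to test. Scan both constructs with vehicle, metabolite, a known ligand and 100 µM CHAPS, all in matched solvent. Record how much CHAPS raises or lowers each melting temperature. If it mimics the metabolite, the scans cannot place a site. Either way, require saturable binding at a sensible ratio, by surface plasmon resonance or calorimetry, before assigning one.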